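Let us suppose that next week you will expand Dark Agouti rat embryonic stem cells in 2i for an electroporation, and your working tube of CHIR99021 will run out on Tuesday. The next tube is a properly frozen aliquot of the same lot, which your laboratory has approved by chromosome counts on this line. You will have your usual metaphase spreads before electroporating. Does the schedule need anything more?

It does not. The time to worry is when CHIR99021 comes from a different source. That can leave half or more of rat ES cells aneuploid within a few passages, although the purity labels match and growth looks normal. In that case you would stay with the proven product until you had split one vial between old and new and karyotyped both. But look at Tuesday's tube. It holds the same lot, properly stored and already qualified on these cells. Open it, expand the culture, and karyotype as you normally would.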